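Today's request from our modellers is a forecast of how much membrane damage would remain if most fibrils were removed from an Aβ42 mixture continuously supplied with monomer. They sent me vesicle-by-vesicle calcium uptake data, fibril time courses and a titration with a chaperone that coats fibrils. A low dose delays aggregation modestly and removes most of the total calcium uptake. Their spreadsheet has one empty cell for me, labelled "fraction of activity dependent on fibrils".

I could enter the fraction that the chaperone removes, but that loss looks too large for the modest delay. If it neutralises potent primary oligomers, I would be promising protection that fibril removal cannot deliver, since fresh monomer would keep making them.

First I need separate counts for strong and weak events, because a few strong ones can dominate total uptake. For each population O, I will fit the untreated data across monomer concentrations to dO/dt = k₁m^p + k₂m^q·M − k₃O. The fibril curves constrain free monomer m and fibril mass M, and p and q are reaction orders. Early counts that the secondary term underpredicts would point to primary production.

Before trusting that split, I want to see the supposed secondary population dominate with about 2% seeds and fall selectively with an unrelated secondary-nucleation inhibitor. Mixing the chaperone into preformed aggregates will test my suspicion of neutralisation.

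If everything agrees, I will lower M in the model and weight each population by its influx per event. That forecast will apply only to synthetic vesicles. Meanwhile, the cell stays empty.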